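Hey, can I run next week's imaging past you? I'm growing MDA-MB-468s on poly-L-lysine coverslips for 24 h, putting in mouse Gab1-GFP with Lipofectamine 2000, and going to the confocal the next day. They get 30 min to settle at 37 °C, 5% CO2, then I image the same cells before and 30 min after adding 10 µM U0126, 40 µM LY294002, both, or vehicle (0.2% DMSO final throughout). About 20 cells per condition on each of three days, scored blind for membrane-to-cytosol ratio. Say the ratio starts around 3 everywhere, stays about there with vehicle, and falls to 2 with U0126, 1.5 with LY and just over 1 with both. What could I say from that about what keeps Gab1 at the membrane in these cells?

Each cell serves as its own baseline, which largely cancels differences in expression. DMSO, elapsed time and imaging exposure are matched by the vehicle group, and uniform bleaching cancels in the ratio, so these would not explain the falls.

Cell shape would not necessarily cancel, because only the treated cells experience it. PI3K inhibition can flatten ruffles, and folded membrane looks brighter even with unchanged binding per unit area. However, geometry would have to account for most of a nearly threefold change. That is unlikely in confocal sections through comparable cell edges, especially if cytosolic fluorescence visibly rises. A membrane marker would confirm this.

Drug specificity is another limit, since 40 µM LY294002 also inhibits mTOR and CK2. Yet Gab1 has a PIP3-binding PH domain, and these PTEN-deficient, EGFR-rich cells have high basal signalling, making PI3K much the likeliest relevant target. ERK-dependent phosphorylation also offers a known means of promoting Gab1 membrane binding.

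The result would support the conclusion that ongoing PI3K and MEK–ERK activity both help keep Gab1-GFP at the membrane, together accounting for nearly all the measurable enrichment. Taking 1 as no enrichment, U0126 removes about half, LY294002 about three quarters and the combination almost all. This does not establish independent pathways or synergy, because partial inhibition of two requirements for one binding step could give the same pattern. The claim applies to overexpressed mouse Gab1-GFP under these culture conditions.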